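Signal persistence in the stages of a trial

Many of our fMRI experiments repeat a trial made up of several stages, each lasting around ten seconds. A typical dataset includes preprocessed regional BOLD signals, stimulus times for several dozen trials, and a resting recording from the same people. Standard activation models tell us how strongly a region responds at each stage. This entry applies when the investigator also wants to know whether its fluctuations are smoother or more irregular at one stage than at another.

1. Settle the baseline first. Stages must be judged against other stages or against segmented rest. Stitching short stretches of task BOLD generally increases the Hurst exponent (H) and can erase most of the usual gap between task and rest. Exceeding the full-run value is therefore no evidence of a cognitive change.

2. Assemble one series per stage and region. Start every excerpt at stimulus onset, give all excerpts the same duration, and keep their chronological order. Equal durations give all conditions the same spacing of joins. Around 400 points is a workable total.

3. Assemble the baseline from shuffled resting excerpts, matching both excerpt duration and total length, so that rest also bears the effects of cutting.

4. Compute the detrended fluctuation function. For a series x, form Y(k) = Σ[x(i) − mean(x)], summing from i = 1 to k. Subtract a second-order polynomial from Y in each window of s samples to remove drift. F(s) is the square root of the mean squared remainder.

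5. Obtain H from the log-log gradient of session-averaged F(s) against s, keeping regions and conditions separate. Stitching shortens the usable range, so choose small scales over which every condition follows a line.

6. Tabulate stage, task and baseline contrasts by region. Pooling across the brain can dilute strong effects almost to nothing.

7. Validate the estimates. Permuted samples should return roughly 0.5, although permuted excerpts need not. The spectral exponent β should approximate 2H − 1 unless nonstationarity distorts it.

8. Inspect how far stitching moved H, because long blocks, other timings and heavily engaged areas may show no increase. The mechanism has not been established. You can probe it with two unvalidated checks: fit full runs on the same scales, and excerpt rest on the task's schedule.

9. Limit conclusions to relative short-scale structure. Excerpts pick up adjacent events and are too brief to prove long-range memory within a stage.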